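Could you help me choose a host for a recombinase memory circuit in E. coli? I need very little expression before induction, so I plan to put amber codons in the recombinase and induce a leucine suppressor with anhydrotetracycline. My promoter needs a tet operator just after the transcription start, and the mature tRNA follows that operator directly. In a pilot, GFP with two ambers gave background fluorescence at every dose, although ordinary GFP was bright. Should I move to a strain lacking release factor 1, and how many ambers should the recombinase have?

Rebuild the tRNA cassette before changing hosts. Your suppressor begins life with operator RNA in front of it, which can leave it completely inactive even though the cell has RNase P. Removing release factor 1 would reduce competition at amber codons, but it would not repair the tRNA.

First, keep the tet operator where it is and put a self-cleaving hammerhead ribozyme behind it. Join the tRNA seamlessly, with the cleavage site immediately ahead of nucleotide one. Design the hammerhead's 5′ arm to pair with the tRNA's opening several bases, and close the unit with a processable 3′ trailer and a terminator. Sequence the junction, since a leftover restriction site would give you another extension.

Second, rerun your pilot with and without inducer using four tRNA sources: your present cassette, the new one, a copy with a catalytically dead hammerhead, and a constitutive suppressor. The last shows whether your amber GFP can work at all. If the active hammerhead restores fluorescence and the dead one does not, the rescue requires cleavage. Do run this check, because the evidence comes from a different promoter and is limited. I would not rely on a natural tRNA leader, which is untested as a fix.

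Third, put the target under TetR too, since regulating only the tRNA can make a weak switch. Replace increasing numbers of GFP leucine codons with amber and measure fluorescence per optical density. Divide the stop-free uninduced value by each variant's to get leak reduction. Divide each variant's induced value by the stop-free one to get retention.

Finally, choose the host. With release factor 1, a few stops should trim leak severalfold and leave roughly half the signal. Without it, even ten or more may suppress leak only modestly, though output stays high. Your priority favors the current strain. Use the smallest sufficient stop count, and confirm it by measuring uninduced recombination, which can reveal leak that fluorescence misses.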